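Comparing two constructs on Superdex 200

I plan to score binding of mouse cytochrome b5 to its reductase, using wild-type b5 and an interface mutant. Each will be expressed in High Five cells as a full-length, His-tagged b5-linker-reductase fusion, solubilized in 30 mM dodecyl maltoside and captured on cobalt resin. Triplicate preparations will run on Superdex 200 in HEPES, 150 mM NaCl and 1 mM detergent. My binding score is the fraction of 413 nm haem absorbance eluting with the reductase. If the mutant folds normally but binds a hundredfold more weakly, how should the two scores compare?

Let's follow one b5 domain. It is made on the same polypeptide as its reductase, enters detergent with it and is captured on cobalt with it. On the column, it docks and lets go many times. A free b5 would drift away after letting go, but ours can only travel the length of its linker.

Now we weaken binding a hundredfold. Our b5 spends more time undocked, yet its haem still moves down the column with the reductase. For affinity to affect the score, the linker would have to be cut in a substantial share of molecules, and nothing in the plan does that deliberately. Stray proteolysis would mostly make the score reflect clipping. A more open mutant might elute slightly earlier, but its haem and reductase would still elute together.

We should therefore expect essentially identical scores, both near 100%, even if the domains never bind. To see the affinity difference, we need separate proteins, ideally soluble domains, since membrane anchors could hold partners in a shared micelle. Because this interaction is transient, even wild type may separate on the column, so we should use an equilibrium titration by NMR or calorimetry.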